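Dear student,

A fly geneticist would naturally assume that adding a permanently active receptor can only raise its signal. Yet in the developing wing, where a related receptor already produces that signal, it can fall below normal. The newcomer probably takes a partner protein that the native receptor needs.

The general point is that something perfectly functional can look defective when a rival takes what it depends on. Now to your plan.

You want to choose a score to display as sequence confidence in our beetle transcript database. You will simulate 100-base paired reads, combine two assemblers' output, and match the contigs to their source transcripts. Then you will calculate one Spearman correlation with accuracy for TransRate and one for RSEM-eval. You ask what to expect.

Combining assemblies creates rivals too. The reads are the shared partner, a long contig is the added receptor, and a shorter contig contained within it is the native one. Both scorers assign shared reads probabilistically, so the shorter contig can end up with none.

Expect a band of bottom scores reaching into high accuracy. It can depress one correlation much more than the other, although the analogy can't say which. You might then choose a tool for its handling of redundancy while believing it the better judge of sequence.

The geneticist can supply more partner, but extra reads would face the same assignment, so your remedy lies in the analysis. Calculate both correlations on all matched contigs. Repeat after dropping every contig at TransRate's minimum or with an RSEM-eval score of zero or less, checking that cutoff against assigned reads. Bring me both comparisons with their contig counts, since removing those rows can reverse the order. If they disagree, our documentation should say that the choice depends on bottom-scored contigs.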